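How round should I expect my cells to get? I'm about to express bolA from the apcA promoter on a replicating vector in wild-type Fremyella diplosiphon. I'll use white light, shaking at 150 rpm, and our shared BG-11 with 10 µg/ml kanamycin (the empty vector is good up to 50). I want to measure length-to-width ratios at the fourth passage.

Best answer: Before thinking about shape, notice that your resistance marker travels with a gene that cells can stand only so much of. Demanding more resistance probably selects for more plasmid per cell, dragging expression up until it kills.

With BolA as that gene, 10 µg/ml is already too strong, however gentle it looks beside 50. Expect debris by passage four, which you could mistake for proof that any extra BolA is lethal.

This strain's limit is about 3.5 µg/ml, under a tenth of the empty vector's. Grow it there, with a spare flask near 2. Judge it over several subcultures, because early growth can flatter the sustainable dose by about fourfold. Each time you passage, centrifuge a little and check that the supernatant isn't blue or pink from lysis. At 3.5 µg/ml you can expect elevated BolA and spherical cells. Confirm the protein by immunoblot, and measure your ratios against empty-vector cells also grown at 3.5.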